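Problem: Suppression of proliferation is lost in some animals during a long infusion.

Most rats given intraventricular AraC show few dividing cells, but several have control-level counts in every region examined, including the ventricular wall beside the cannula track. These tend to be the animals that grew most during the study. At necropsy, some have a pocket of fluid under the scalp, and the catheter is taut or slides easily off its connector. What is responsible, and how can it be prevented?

The catheter has most likely pulled off its connector as the rats grew, so AraC is draining under the skin. That explains both the fluid pocket and the normal proliferation beside the track, where even poor delivery should have some effect.

Leave a generous slack loop, allowing a few extra centimeters for growth and neck flexion, and make the pump pocket roomy enough that it does not tug. Use tubing matched to the connector, push it fully on, and secure both ends with a ligature and compatible adhesive. Vinyl generally bonds better than polyethylene. Anchor the cannula with skull screws and cement, since the same tension can lift it.

Where the connections are intact, consider a kink, blockage or displaced tip. At necropsy, inject dye gently through the catheter before disturbing it. Leakage at the joint indicates disconnection, resistance indicates obstruction, and dye outside the ventricle indicates displacement. Measure residual pump volume too, but remember that a disconnected pump empties normally.

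During the study, weigh the rats and feel for swelling twice weekly. If failures persist, use older, slower-growing animals or replace the pump and tubing midway. Exclude failed infusions by predefined delivery criteria, assessed blind to outcome, and confirm suppression in the ventricular wall of every rat, because proliferation rebounds within days of AraC stopping.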